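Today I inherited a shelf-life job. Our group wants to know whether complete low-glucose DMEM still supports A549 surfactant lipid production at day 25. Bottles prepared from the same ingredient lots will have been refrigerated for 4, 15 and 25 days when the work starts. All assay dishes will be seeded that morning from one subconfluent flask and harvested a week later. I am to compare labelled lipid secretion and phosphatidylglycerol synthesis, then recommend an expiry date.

Seeing day 25 beside A549 makes me check what is getting old. When the cells themselves sit unpassaged that long, phosphatidylglycerol synthesis almost disappears and many die, although stored lipid and surfactant protein A can suggest maturity. Here the days belong to refrigerated bottles. Every culture will be seven days old at harvest, so culture ageing cannot explain a difference between groups. The planned comparison is sound, and I will run it as follows.

1. I will seed 200,000 cells per 90 mm dish in each medium, all containing 10% serum. Each group gets replicate dishes and a spare that will remain unlabelled.
2. On day 3, I will feed each dish from its assigned bottle, warming only the amount needed and recording the bottle's age.
3. On day 5, I will move all dishes into one batch of serum-free medium, adding 0.5 µCi/mL carbon-14 acetate to all but the spares. A shared batch keeps the labelling conditions equal.
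4. On day 7, I will collect the medium, note its volume and harvest the cells, reserving a portion for protein measurement.
5. I will extract and count the medium lipids. Secretion equals counts per millilitre times medium volume, divided by cell protein.
6. I will resolve the cellular lipids by thin-layer chromatography and record both phosphatidylglycerol counts and total incorporation per unit protein.
7. I will stain the spares with annexin V and propidium iodide, so that leakage in a poor medium is not credited as secretion.
8. I will repeat the run with independently prepared bottles and compare each storage age with the freshest, using a tolerance agreed beforehand.

If the oldest medium reproducibly performs worse, I will put that down to storage and shorten the expiry. If it stays within tolerance, I will approve it for starting cultures up to 25 days after preparation.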